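An early milestone is an optimistic measure of success, because it misses everything that can go wrong afterwards. Immunologists meet this when they rank blood donors by how strongly their B cells switch on a relay protein, STAT6, after a cytokine signal. Some donors make a clipped receptor that throws this first switch but dampens what follows, so their cells are overrated.

Parasitologists meet it after treating Leishmania with certain drugs. The parasites keep out a dye that marks dead cells, yet their cultures mostly never recover, while another line that looks dead grows back. Why the lines differ is unknown. The biology is unrelated, but both tests ask less of a cell than the conclusion does.

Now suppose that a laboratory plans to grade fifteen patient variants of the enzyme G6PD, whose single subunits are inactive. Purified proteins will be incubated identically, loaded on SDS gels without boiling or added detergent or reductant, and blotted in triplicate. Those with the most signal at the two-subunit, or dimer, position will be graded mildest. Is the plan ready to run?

It too awards full credit for meeting one requirement, when others may remain unmet. A dimer, like a thrown switch or a sealed membrane, shows only that much, so a severe variant could be graded harmless.

With this enzyme, the order can even turn upside down. Normal G6PD falls to roughly 70% single subunits on these gels. Severe variants that poorly bind a supporting molecule, structural NADP+, can stay paired in a dysfunctional form that travels more slowly, probably because its shape is altered.

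The scoring therefore needs changing first. Measure up to three dimer bands near 116 kDa separately, each as a share of all dimer and monomer signal in its lane. Flag variants with more top band and less monomer than wild type, and leave normal-looking ones tied. Results are not consistent between laboratories, so measure enzyme activity in both groups before assigning grades.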